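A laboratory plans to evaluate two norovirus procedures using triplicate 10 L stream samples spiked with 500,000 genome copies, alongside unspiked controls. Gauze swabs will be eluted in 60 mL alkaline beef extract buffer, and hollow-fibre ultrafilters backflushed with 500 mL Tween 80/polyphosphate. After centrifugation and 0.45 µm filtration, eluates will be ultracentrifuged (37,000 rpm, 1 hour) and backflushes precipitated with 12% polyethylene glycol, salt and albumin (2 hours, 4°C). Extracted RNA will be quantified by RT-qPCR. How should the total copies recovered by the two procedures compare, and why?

Hollow-fibre ultrafilters retain norovirus by size, capturing nearly all particles from the 10 L, and the surfactant backflush releases much of that virus. Gauze has openings vastly larger than virions and catches only those that adsorb to fibres or trapped solids.

Could the different concentration steps overturn this advantage? Both typically recover a substantial fraction, so their difference is unlikely to offset gauze's poor capture. The comparison is also between complete procedures, so those losses properly count towards each result.

Ultrafiltration with polyethylene glycol precipitation should therefore recover more total copies, roughly severalfold or more, after correction for unspiked background and the fraction assayed. Both yields will fall below 500,000 copies.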